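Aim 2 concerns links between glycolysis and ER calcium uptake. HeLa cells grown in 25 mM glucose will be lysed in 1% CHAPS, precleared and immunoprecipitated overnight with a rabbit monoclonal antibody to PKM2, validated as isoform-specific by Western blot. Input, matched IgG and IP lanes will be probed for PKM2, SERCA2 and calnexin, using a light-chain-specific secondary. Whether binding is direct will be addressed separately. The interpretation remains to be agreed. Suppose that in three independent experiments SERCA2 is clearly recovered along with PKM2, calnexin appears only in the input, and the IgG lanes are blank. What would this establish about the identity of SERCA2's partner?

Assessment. The interpretation depends on what else could bring SERCA2 onto these beads. CHAPS preserves protein associations, but can also leave pieces of ER membrane intact, allowing unrelated proteins to travel together. Calnexin is abundant in that membrane, so its absence from the precipitate argues against bulk carryover. A small specialised assembly remains possible, but belongs to the separate question of directness. Blank IgG lanes also weigh against general aggregation during the overnight incubation.

Growth in 25 mM glucose supports production of fructose bisphosphate, which favours PKM2 tetramers, whereas prolonged dilution in lysate can favour dissociation. The sequence distinguishing PKM2 also contributes to a subunit interface, so the antibody may prefer particular assemblies. These effects prevent assignment of an oligomeric state without changing the protein's identity. Mixed tetramers could introduce PKM1, but HeLa cells express predominantly PKM2, making the minor isoform an unlikely explanation. For the same reason, the experiment cannot demonstrate a preference for PKM2 over PKM1.

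The capture antibody is harder to dismiss. Western validation shows that it distinguishes denatured isoforms, whereas here it spends a night among folded proteins, whose surfaces that validation never tested. If it also recognises native SERCA2, or another protein carrying SERCA2, both PKM2 and the pump would be recovered without ever having associated. Matched IgG lacks that binding site and would remain blank, calnexin would stay behind, and all three repeats would agree. This is only a risk, but it bears directly on the partner's identity and no listed control addresses it.

The result would therefore establish that SERCA2 is selectively recovered by this antibody, with a PKM2-containing complex the probable but unproven explanation. One addition is warranted before naming the partner: the same immunoprecipitation from cells thoroughly depleted of PKM2, with comparable SERCA2 in the input. Loss of SERCA2 recovery would justify the assignment with good confidence, while undiminished recovery would point to another target of the antibody.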